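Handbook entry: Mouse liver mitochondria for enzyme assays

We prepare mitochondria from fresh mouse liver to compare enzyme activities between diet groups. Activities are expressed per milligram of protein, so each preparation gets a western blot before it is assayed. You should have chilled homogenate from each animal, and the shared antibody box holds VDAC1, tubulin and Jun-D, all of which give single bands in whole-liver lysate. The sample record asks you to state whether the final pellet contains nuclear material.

1. Obtain a histone H3 antibody and use it as your nuclear marker. This choice matters most. Jun-D and c-Jun also occupy mitochondria in certain human cells, including the liver cancer line HepG2, so either can make a good pellet look dirty. A single band in lysate tells you nothing about location. Do not substitute CREB, STAT3, RelA, MEF2D, estrogen receptor beta or the glucocorticoid receptor, since these have also been reported in mitochondria.

2. Spin the homogenate at about 720 × g for 7 minutes. Save the nuclear pellet, because it is your positive control.

3. Transfer the top 70% of the supernatant, which keeps the tip clear of loose nuclei. Spin it at 10,000 × g for 12 minutes to collect mitochondria, and keep the liquid as the cytosolic sample.

4. Load the same amount of protein in every lane, about 15–20 µg, so that signals are comparable. H3 runs near 17 kDa and is easily lost, so stop before the dye front runs off and preferably transfer to a 0.2 µm membrane.

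5. Probe for H3, VDAC1 and tubulin. Inspect nuclear H3 first, because a blank mitochondrial lane is uninformative unless this control is strong.

6. Record a pass when VDAC1 is enriched, tubulin is faint and a long exposure shows at most a trace of H3. Jun-D does not overturn a pass, since spinning cannot remove a resident protein. If H3 is distinct, repeat the slow spin or homogenize the next sample more gently.

7. Compare any replacement marker with H3 in our own tissue before adopting it. Findings in human cells do not settle where Jun proteins sit in mouse liver, and there is no established background to subtract.

8. Add separate markers if endoplasmic reticulum or other co-pelleting organelles could affect your assay, because this panel does not test for them.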